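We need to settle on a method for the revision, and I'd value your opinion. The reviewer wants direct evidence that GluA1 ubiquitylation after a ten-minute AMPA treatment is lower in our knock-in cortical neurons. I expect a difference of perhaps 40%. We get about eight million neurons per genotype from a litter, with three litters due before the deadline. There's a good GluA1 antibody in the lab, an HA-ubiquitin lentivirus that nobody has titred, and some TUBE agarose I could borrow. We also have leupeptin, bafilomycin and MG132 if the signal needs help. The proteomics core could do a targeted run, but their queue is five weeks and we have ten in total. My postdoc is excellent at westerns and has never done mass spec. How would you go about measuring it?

I would immunoprecipitate endogenous GluA1 under denaturing conditions and blot for ubiquitin. That suits your postdoc and shows that the ubiquitin is on the receptor itself.

- Split each genotype into vehicle and AMPA dishes, about three million neurons each, leaving spares for optimization. At around DIV14, give 100 µM AMPA for ten minutes, or your paper's dose.
- Lyse in 1% SDS with 20 mM fresh NEM, heat, and dilute tenfold into Triton buffer. Use 2 to 4 µg antibody per 500 µg protein, piloting this now on spare wild-type material.
- Quantify the smear above 100 kDa relative to recovered GluA1, with unsaturated exposures, an IgG control and both genotypes on one gel.
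- Treat each litter as one paired replicate. Three may be marginal for a 40% difference, so culture embryos separately if yields allow, and show every point.

I would omit inhibitors initially. If the signal is weak, preincubate both genotypes with leupeptin, about 100 µg/ml for an hour. MG132 can deplete free ubiquitin, and bafilomycin disturbs trafficking.

TUBE pulldown followed by a GluA1 blot is your fallback if the antibody fails after denaturation, though native capture is less direct. Skip the untitred virus, which adds expression variability. Mass spectrometry is worthwhile only if the reviewer demands a specific site, since culture time plus the queue leaves no second attempt.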